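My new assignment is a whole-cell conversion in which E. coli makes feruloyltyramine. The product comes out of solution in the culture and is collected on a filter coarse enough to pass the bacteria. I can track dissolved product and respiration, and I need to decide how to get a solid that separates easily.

Ordinarily I would seed a crystallization, but here I should add nothing, let the product supersaturate and nucleate, and filter the broth fresh. Seeds, whether pure or crude, suppress the concentration peak yet tend to leave a broth that clogs. They neither raise the titer nor prevent the temporary fall in respiration, which passes unaided. Since this rests on few observations, I will record how well my harvest drains. Only if it drains badly will I try seeds, judging them by filtration time and recovery beside an unseeded control.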